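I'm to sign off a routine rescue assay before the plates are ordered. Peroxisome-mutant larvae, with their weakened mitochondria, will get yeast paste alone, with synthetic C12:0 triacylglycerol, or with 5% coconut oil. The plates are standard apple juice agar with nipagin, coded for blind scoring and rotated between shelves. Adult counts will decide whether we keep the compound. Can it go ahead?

The groups are treated evenly, but one thing that they all receive bears on the mutant's defect. Equal exposure doesn't guarantee equal consequences. Animals with little reserve may cope with either of two small insults and succumb to the pair.

Nipagin is hard on mitochondria, and the synthetic fat probably supplies the second insult, though I can't take that mechanism as established. The error would run toward no effect, and we'd drop a useful compound, reassured by a working oil control.

So it isn't ready, because nipagin can hide the whole benefit of the purified fat. I'll order fresh plates both with and without it, and put healthy larvae alongside mutants on all three diets. That makes twelve conditions, each starting at five plates of 25 first instars. We'll note any mould, and decide only after comparing supplemented with unsupplemented mutants on the preservative-free agar.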